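In hybrid diploid budding yeast with one galactose-inducible CAS9 copy and a guide directing cuts to the dispersed repeat Ty1, days of induction kill nearly all cells, and most survivors have lost CAS9. Survivors average about three genome alterations each, much as after a pulse of a few hours. That counts rearrangements and loss of heterozygosity (loss of one parent's version of a region), including any recombination that removed CAS9. Expecting alterations to accumulate with time therefore overestimates the yield, while discarding survivors without CAS9 as undamaged wastes useful clones.

CAS9 disappears through recombination or chromosome loss. The likely explanation is that cutting drives this loss, after which cells escape further cutting and survive. Alternatively, induction may select cells that were already altered and lacked CAS9, since even without induction the guide raises loss of a marker inside Ty1 about thirtyfold in haploids.

To shuffle this genome, pulse for 2 or 4 hours in liquid 2% galactose, then plate on glucose. Most cells survive, against roughly one in a thousand on galactose plates, with a similar yield per clone. A workable next step is to isolate derivatives that have lost the guide plasmid before sequencing.

Do not estimate rates from continuous induction, because the effective exposure is unknown. After a pulse, events divided by clones gives an approximate rate per division, assuming that all arose in one division. Sequence uninduced clones grown with the guide and subtract their background. Any Cas9 that persists after the pulse could still inflate the rate.

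In related haploids, long induction also kills nearly all cells, but the changes are mostly deletions of single Ty1 copies and rarely chromosome rearrangements. Whether the diploid pattern holds with other guides, strains or species, or with additional or plasmid-borne CAS9 copies, isn't established. Before relying on long induction there, split one culture into uninduced, pulsed and continuously induced portions. Compare colony counts and test about 20 continuous survivors for CAS9 by PCR.

1. If continuous survivors are rare and mostly lack CAS9, try pulses first. Keep those survivors for sequencing, but count the event that removed CAS9 separately.
2. If they are rare but retain CAS9, test whether they still cut, and try pulses to improve survival.
3. If survival is high, confirm cutting and sequence a few clones per group. Induce longer only if it adds alterations.

Long induction remains reasonable for a single-site edit that destroys its target, since the edit ends cutting there. For shuffling at repeats in diploid yeast, start with a pulse.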